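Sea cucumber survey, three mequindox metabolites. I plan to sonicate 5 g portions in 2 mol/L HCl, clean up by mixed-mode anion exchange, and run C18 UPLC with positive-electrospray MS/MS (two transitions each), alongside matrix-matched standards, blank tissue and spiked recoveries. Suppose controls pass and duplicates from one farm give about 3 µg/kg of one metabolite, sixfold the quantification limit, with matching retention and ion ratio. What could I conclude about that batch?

The identification rests on retention time, two transitions and their ratio, and the signal is comfortably above the quantification limit. Could a natural sea cucumber compound survive cleanup and account for it? It would have to elute with the standard, share its precursor mass and give both fragments in the right proportion. It would also have to be present in this farm's animals but absent from blank tissue taken through the same procedure. That combination is very unlikely. An interferent adding substantially to a real peak would usually distort the ion ratio, and the ratio matches.

The amount is also well supported. Matrix-matched standards account for ion suppression or enhancement, passing recoveries show acceptable losses during preparation, and agreeing duplicates argue against a stray contaminated tube. The other two metabolites, if undetected, should be recorded as below their detection limits.

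I could conclude that the sampled tissue from that batch contains this metabolite at about 3 µg/kg, measured as acid-extractable residue, and report it as a confirmed positive.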